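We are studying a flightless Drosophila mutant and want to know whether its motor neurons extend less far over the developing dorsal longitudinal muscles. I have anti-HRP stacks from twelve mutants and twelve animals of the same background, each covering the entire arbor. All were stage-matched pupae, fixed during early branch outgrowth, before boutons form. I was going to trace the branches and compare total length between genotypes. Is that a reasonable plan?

Yes, trace them and compare the lengths. Length becomes misleading when it stands in for synaptic health in aging adults. There, HRP-positive branches can persist or expand while their boutons lose Synapsin and dPak, and the fraction of boutons retaining those proteins is the better readout. Your pupae were fixed before boutons form, so there are no mature synapses whose decay could be concealed. You are asking how far the membrane extends, which is exactly what HRP shows.

Code the files so that you are blind to genotype. Trace each arbor in three dimensions, using the same starting landmark and minimum branch length throughout, and sum the segments. Use one value per pupa, averaging the two sides if you imaged both. Compare the genotypes with a two-sided Welch's t-test and report the difference with its confidence interval. Check muscle size too, since a smaller target may carry a smaller arbor.

If the mutant arbors are shorter, you can report reduced extension at that stage without any additional staining.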